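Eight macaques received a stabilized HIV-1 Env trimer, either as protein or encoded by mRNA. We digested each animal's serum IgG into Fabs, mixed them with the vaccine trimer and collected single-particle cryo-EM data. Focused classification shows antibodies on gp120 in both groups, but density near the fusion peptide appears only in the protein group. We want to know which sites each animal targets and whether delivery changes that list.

Start from how an antibody becomes density. Its Fab must bind, the complex must survive preparation, and enough similar particles must remain to form a class. Roughly:

Useful particles for a site = intact trimers imaged × fraction carrying a Fab there.

Both factors depend on the trimer used. The vaccine trimer accepts abundant strain-specific Fabs, which may obscure rarer ones, and some antibodies make it fall apart. Better resolution cannot recover a complex that never reached the grid.

A related trimer may lose those strain-specific binders while keeping conserved gp41 sites, letting a minor response form a class. It can also lose real gp120 responses. Each map is therefore a subset of the truth, which gives:

Minimum repertoire = sites seen on the vaccine trimer ∪ sites seen on the related trimer.

1. Choose a stable, native-like trimer the macaques never received. It should conserve the fusion-peptide region and bind their sera in ELISA. Without cross-reactivity it will add little.
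2. Divide the Fabs from all eight animals and incubate them with each trimer separately. Purify the complexes by size exclusion.
3. Keep preparation, classification and particle counts comparable across groups.
4. Record sites and trimer disassembly by animal and probe, then take each animal's union.
5. Compare delivery groups on each probe and on the union. If the gap closes, it may have reflected dominance or detectability.
6. Check important negatives by competition or epitope-mutant binding, and report them as "not detected with these probes." Consider a third trimer if the second added sites, and include the trimer of any other strain a serum neutralizes.

The evidence is limited and comes from negative stain, and the proposed mechanisms are untested. Repeat the vaccine-trimer preparation to see whether resampling alone recovers the extra sites.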